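How often do I test the ingredient that I use most of? Microscopists soak tissue in strong iohexol to see through it, but the same solution dims fluorescein and related dyes. Nobody knows why, though the loss rises with concentration, and replacing some iohexol with other solutes helps.

Bacteriologists add plenty of phosphate to hold broth mildly acidic. Cells may grow happily in that buffer alone, yet suffer far more from an organic acid when it is there, possibly because of ionic strength. In each case, a concentrated helper alters what it was meant to support.

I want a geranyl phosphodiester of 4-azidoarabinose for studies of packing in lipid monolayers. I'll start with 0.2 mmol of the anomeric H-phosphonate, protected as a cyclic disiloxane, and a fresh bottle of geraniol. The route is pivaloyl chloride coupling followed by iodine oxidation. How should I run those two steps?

I still have to pick the medium, and at solvent concentration small reactivities become large. The default, pyridine, would be my iohexol, useful for one property and costly through another. As with phosphate, testing it alone could reassure me falsely, because activation is what makes the phosphorus group leave readily. Pyridine can then substitute for it, and I would lose sugar as an N-glycosyl pyridinium salt while blaming the geraniol.

The known remedy is sterically shielded 2,6-lutidine throughout. I'll use 2 mL, with five equivalents of geraniol and only 2.5 of pivaloyl chloride, since allylic alcohols can give pivaloyl by-products. When ³¹P NMR shows completion, at around 22 hours, I'll add 1.5 equivalents of iodine in 50:1 lutidine/water and stir for an hour on ice. Simple alcohols give about 40%, and for a terpenol I should expect 25–45%.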